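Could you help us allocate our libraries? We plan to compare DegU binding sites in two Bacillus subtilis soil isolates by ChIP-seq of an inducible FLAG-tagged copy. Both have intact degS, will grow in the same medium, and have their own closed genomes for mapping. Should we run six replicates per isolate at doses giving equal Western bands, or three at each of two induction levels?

Mapping bias is the usual fear with wild isolates, but having a genome for each largely deals with that.

I am more concerned that you would be matching the amount of a protein whose behaviour depends on a chemical modification. Each strain sets the modified share for itself, so equal amounts can conceal unequal activity. For a response regulator, phosphorylation can differ about fivefold between identically grown strains with working kinases.

Your Western adds both forms of DegU together. If their proportions differ, a shared site could fall below threshold in one isolate, and six replicates would only make you more confident in calling it isolate-specific. Either isolate could lose sites, since some regulators gain non-promoter peaks when less phosphorylated. For DegU this is a suspicion to test: labs report mixed results, and the support for two doses comes from one other regulator.

Take the second design. Find a low dose that gives clean peaks, add one about fourfold higher, and confirm that protein rises. Run both isolates at both doses, with untagged and uninduced controls. Measure phosphorylation in each condition on Phos-tag gels, using cold, unboiled extracts and a heated control. Apply identical thresholds, report each dose, and count a site as shared if it passes in each isolate at either dose. Then, without treating peak totals as activity, compare enrichment site by site against those measurements, keeping promoter and non-promoter peaks apart.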